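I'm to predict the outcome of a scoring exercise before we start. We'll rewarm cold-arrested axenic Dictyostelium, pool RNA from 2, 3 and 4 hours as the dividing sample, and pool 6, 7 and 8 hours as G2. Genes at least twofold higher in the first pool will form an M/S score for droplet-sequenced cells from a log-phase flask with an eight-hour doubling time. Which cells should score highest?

The pools take their identities from when cells are seen to divide, although what we measure is RNA, and the key pool comes from a culture just restarting. A molecular program that precedes its outward result can be over when that result appears. The restart may not be typical of steady growth, either.

So what will the tubes contain? The "dividing" pool straddles the 3-hour maximum of ribosomal and other G2 growth genes. It gets little of the normal M/S program, which the first cycle reproduces poorly, probably as a consequence of the cold. Meanwhile the "G2" pool catches much of the real M/S peak. I therefore expect growing G2 cells to tend to come top, and we would report them as M/S.

I'll propose keeping hourly samples separate, out to 10 hours, and anchoring the signature just ahead of the second division. That means genes peaking at 5–7 hours and significantly higher than at 3, with 0–2 hours set aside. The evidence for those hours is slim, so I'll check them against markers from independently clustered log-phase cells. With that version, high scorers could make up roughly 30% of the flask, since they probably include late G2. Before using it, I'll make sure the list isn't mostly ribosomal and drops sharply by about 8 hours.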